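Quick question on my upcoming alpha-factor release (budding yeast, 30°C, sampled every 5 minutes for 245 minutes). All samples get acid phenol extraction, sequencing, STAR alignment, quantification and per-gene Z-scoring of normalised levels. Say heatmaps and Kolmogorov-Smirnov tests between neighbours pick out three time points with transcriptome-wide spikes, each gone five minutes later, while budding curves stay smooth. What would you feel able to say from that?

Each time point is its own harvest, extraction and library, so a handling difference can shift thousands of genes in one sample and spare its neighbours. Z-scoring then makes even small shifts look dramatic in otherwise steady genes. Real cell-cycle transcription comes in waves involving subsets of genes, and imperfect synchrony and mRNA lifetimes usually spread those over several five-minute samples.

Could STAR or the quantifier be creating the spikes? They apply the same rules and reference to every library and know nothing about sampling time. For three samples to come out so differently, something must already differ in their reads, so I wouldn't expect another aligner to remove them.

I'd feel able to say that those three are very probably technical outliers from sample collection or preparation. A transcriptome-wide change that appears and fully reverses that quickly is hard to square with RNA turnover, and the smooth budding curves argue against a major disturbance to the culture. The Kolmogorov-Smirnov tests show that the distributions differ, but they don't tell you why.

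I couldn't name the faulty step from that alone, though RNA integrity, rRNA fraction, library complexity and gene-body coverage may point to it. I'd flag the three, drop them or interpolate if the analysis needs even spacing, recompute the Z-scores and report what was done. You'd still have 47 of 50 time points, which is plenty to follow the cycle.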